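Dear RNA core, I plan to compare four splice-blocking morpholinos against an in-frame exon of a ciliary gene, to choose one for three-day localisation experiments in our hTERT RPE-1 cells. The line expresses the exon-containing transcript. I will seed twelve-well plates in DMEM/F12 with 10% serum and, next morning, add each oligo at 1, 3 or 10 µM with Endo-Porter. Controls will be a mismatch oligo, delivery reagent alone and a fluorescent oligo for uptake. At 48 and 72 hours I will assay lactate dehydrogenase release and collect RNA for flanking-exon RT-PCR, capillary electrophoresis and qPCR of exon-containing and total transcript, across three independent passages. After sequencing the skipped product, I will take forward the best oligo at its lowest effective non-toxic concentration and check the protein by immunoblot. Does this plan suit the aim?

The choice of oligo will rest on RNA measurements, so I am asking whether one could appear to skip well while leaving the protein largely unchanged. Flanking-exon PCR favours the shorter product and could exaggerate skipping. However, that bias should be similar for four oligos producing the same product, and your qPCR separately measures loss of the exon-containing form. Cryptic splicing or intron retention could also mislead, but product sizing, sequencing and total transcript levels should together expose most such outcomes.

A less visible possibility is that morpholino carried into the RNA preparation binds the exon-containing message and obstructs reverse transcription. The mismatch control would miss that. However, conventional splice blockers target junctions and lose much of their binding site once the intron is removed. Carryover would also be unlikely to create a correctly joined skipped product, and the immunoblot does not depend on reverse transcription. I therefore consider this a small risk to your final choice.

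Next I wonder about delivery and timing. Endo-Porter works in 10% serum, and although fluorescence can reflect oligo trapped in endosomes, altered splicing itself demonstrates nuclear access. Cell division dilutes morpholinos, but your 72-hour sample covers the intended experimental window. Serum adds lactate dehydrogenase background, although it is shared by the reagent-only and mismatch wells. RPE-1 cells ciliate best when quiescent, but you have confirmed that the target transcript is present, and serum withdrawal should, if anything, reduce oligo dilution.

Finally, existing full-length protein could outlast its message. Because the exon is in frame, I would expect a shortened protein, with total abundance possibly unchanged. A very small deletion could be hard to resolve, but nothing stated suggests that, and you already intend to examine the protein before relying on the oligo.

I am fairly confident that the plan suits your aim, since the remaining risks are modest or covered by independent measurements. I would go ahead as planned.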